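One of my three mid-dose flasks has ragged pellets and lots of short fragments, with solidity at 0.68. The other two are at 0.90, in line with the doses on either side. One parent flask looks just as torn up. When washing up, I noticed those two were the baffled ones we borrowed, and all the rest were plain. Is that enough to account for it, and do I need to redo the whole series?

Yes, that is enough to account for it, and you don't need to redo the series. Baffles raise shear and turbulence at the same shaker speed, which readily produces ragged pellets and short fragments. Both baffled flasks were affected, across two different cultures, while the plain flasks at that dose agree with each other and with the neighbouring doses.

Exclude both baffled flasks from the main analysis, including any biomass or product measurements, because their oxygen transfer differed too. State that the reason was flask type, keep their values in the record, and show the mid dose as two individual points. Two agreeing flasks within a consistent series are adequate for the trend, provided you still have plain parent flasks for comparison.

If a key claim rests on that particular dose, or you are down to one parent flask, run a small follow-up with three mid-dose and three parent flasks, all plain, using the same spore stock, fill volume and shaker speed. Report it as a separate run, compared with its own parent control. Only ragged pellets turning up in plain flasks would make me look for another cause.

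Put tape on the necks of the borrowed flasks until they go back, since baffles are easy to miss once the medium is in.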